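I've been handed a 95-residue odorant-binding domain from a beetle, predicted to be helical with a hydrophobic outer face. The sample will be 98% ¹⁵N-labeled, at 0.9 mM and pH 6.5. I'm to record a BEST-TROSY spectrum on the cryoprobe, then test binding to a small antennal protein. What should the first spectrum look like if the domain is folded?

The usual fear is too little label, but 98% is ample.

What gives me pause is having so much of a water-shy molecule in one tube. Such molecules can huddle together and yield less signal than a weaker solution would. Detergent-like compounds binding bacterial lipids show the pattern: their fluorescent readout can drop at high doses, probably because clusters quench the dye.

In my tube, large aggregates would erase the slowly tumbling core's peaks and spare the mobile ends. So a folded domain could give either a dispersed spectrum or a sparse central cluster, and I might mistake the second for disorder. Whether this one aggregates needs testing.

Given a cluster, I'll hold off refolding and take an aliquot down to about 20 μM, acquire much longer, and titrate CHAPS to about 10 mM at fixed pH and temperature. A hidden fold should gain dispersed peaks. The detergent could spoil binding, so I'll also observe labeled antennal protein without it, add a slight excess of unlabeled domain, and check for dimmed or displaced peaks.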